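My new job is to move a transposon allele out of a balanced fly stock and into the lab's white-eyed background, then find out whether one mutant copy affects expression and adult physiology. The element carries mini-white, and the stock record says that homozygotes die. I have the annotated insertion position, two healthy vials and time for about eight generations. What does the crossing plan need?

Above all, it needs proof that the colour I follow belongs to my allele. The balancer could be preserving an unlisted insertion on the same chromosome, and passage through unbalanced females would let the two separate. Mine might be the fainter one. Picking strong colour would then lose it, while pooling would leave a mixture. Dead homozygotes would settle nothing, since both insertions could be lethal.

So I will compare flies matched for age and sex every generation and give each shade its own line. Once founders have offspring, I will run junction PCR, pairing a transposon primer with a flanking primer. Positive flies could still have both elements, so I will continue until their pigmented offspring look alike, then genotype again.

Only then will I measure RNA against wild-type siblings. A drop of roughly a quarter would be plausible, whereas a rise would send me back to the genotype. I don't know how often stocks hide extra insertions, and excluding one in mine would take mapping or a copy-number assay.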